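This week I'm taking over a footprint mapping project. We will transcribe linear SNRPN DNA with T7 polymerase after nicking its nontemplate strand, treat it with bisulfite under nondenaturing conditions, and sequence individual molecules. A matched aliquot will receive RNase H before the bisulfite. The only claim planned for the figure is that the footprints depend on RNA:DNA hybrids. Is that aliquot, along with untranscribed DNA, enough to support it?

The claim stops at hybrid dependence, and that is what matters here. RNase H removes nearly all bisulfite footprints even from nicked DNA, so it is the right control for this figure.

The nick did make me pause. On this kind of substrate, forks and blobs remain visible by atomic force microscopy after the RNA has gone. RNase H also exposes the template to cleavage when S1 is in the same reaction. I would have trouble if I were counting on it to erase S1 sensitivity, or offering vanished footprints as evidence that the strands had paired up again. We are using no S1 and saying nothing about the final shape of the DNA.

I'll split one transcription reaction, incubate the halves with and without RNase H in the same buffer, and convert them side by side. The untranscribed DNA will set the background, and I'll call footprints with identical thresholds throughout.

I'm going ahead as designed. If the footprints appear with transcription and largely disappear with RNase H, I'll report them as hybrid dependent.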